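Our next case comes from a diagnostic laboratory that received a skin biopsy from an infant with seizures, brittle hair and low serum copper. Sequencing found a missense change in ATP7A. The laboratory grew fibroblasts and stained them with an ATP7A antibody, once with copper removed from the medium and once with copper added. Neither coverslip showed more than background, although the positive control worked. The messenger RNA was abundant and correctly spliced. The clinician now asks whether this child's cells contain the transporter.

Run a Western blot before you answer. Put the infant's lysate between healthy and ATP7A-deleted lysates, load them equally, and compare the bands.

Why isn't the microscope enough? Think of a hundred people holding candles. You can see them from a distant hill when they stand together, but scatter them across the valley and you see darkness. Fibroblasts make little ATP7A, and we see it because it crowds into the trans-Golgi network. Even the healthy protein fades when copper sends it outward. A variant that never gathers there can therefore look absent at full abundance.

So when you meet a missense variant with normal RNA and a blank coverslip, your first hypothesis should be faulty localisation. A band of normal strength confirms that the protein is there and has failed to concentrate. Only a diminished band should turn you toward instability, which you can pursue by checking whether culture at 30 °C yields more protein than culture at 37 °C.

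That order of suspicion comes from limited evidence, which is another reason to blot. Remember also that finding the protein does not show that it pumps copper.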